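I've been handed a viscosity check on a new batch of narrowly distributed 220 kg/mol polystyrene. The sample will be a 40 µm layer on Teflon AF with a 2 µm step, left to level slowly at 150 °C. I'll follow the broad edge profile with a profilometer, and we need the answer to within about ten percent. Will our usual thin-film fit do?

The coating makes me think of slip, since long polystyrene chains have a slip length near 350 nm on it during levelling. In a submicrometre film, theory predicts a severalfold viscosity error, and I would want a silicon reference alongside. But my layer is 40 µm thick. The speed-up is roughly 1 + 3b/h₀, and with slip length b = 0.35 µm and mid-step thickness h₀ = 41 µm, that is about 1.03. Three percent is well inside our tolerance. I'll keep the normal annealing time and use the usual no-slip fit.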